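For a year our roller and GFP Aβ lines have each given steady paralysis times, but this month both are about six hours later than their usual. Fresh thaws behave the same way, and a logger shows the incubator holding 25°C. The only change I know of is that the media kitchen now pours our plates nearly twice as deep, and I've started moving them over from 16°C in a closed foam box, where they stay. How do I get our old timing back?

Take the plates out of the foam box. It insulates them at 16°C, and twice the agar takes longer still to warm, so your worms are probably reaching induction temperature hours late while the logger correctly reports 25°C air. That would explain why both lines and the fresh thaws shifted together.

At upshift, spread the plates in a single layer directly on the shelf, with gaps between them, and ask the kitchen for the old volume, typically about 10 mL per 60 mm plate. If you're stuck with deep plates, prewarm seeded ones to 25°C and transfer the worms onto them. This may run slightly faster than your old timing, so use one method throughout an experiment.

To confirm it in one run, split a synchronized batch among boxed deep plates, unboxed deep plates and unboxed plates of the old depth. Put a thin temperature probe in the agar of a spare plate in each group. I'd expect removing the box to recover most of the six hours.

If the delay remains once the agar warms promptly, check the larval stage at upshift, then ask whether the recipe, peptone lot or bacterial seeding changed along with the depth.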